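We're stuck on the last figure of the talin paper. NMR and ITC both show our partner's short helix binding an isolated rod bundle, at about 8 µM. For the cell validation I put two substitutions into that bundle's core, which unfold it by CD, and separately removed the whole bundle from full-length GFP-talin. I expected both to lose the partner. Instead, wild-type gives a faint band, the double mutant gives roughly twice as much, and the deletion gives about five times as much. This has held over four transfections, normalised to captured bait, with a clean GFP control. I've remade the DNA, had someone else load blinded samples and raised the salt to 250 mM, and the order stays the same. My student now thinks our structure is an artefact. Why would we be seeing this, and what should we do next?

Most likely both changes loosen talin's autoinhibition and expose other binding sites that outweigh the one you removed. Wild-type is largely closed, so its faint band may be a masked baseline. The deletion shows that the partner can associate without your bundle, but it doesn't make the structure an artefact. NMR and ITC support that interaction, and an 8 µM complex could easily be lost during washing.

The second route could be direct, since several talin bundles bind similar helices, or indirect through vinculin or actin recruited by opened talin. Aggregation is less likely, though GFP alone doesn't control for it. Blot your existing eluates for vinculin and actin, and repeat after a 100,000 g spin.

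Next, mutate the partner helix's most buried hydrophobic residues to alanine. If binding to the deletion survives, suspect another partner region or a bridging protein. If it disappears, look for other helix-binding sites. Model the helix against each bundle with AlphaFold Multimer, trusting the ranking only if your bundle and a known non-binder separate. Then pull down with those controls and the candidates as short fragments, which escape autoinhibition. Avoid the dimerisation helix, which might recruit endogenous talin.

Opening is still a hypothesis, so check whether your bundle adjoins autoinhibitory contacts, and test an activating mutation such as E1770A with and without the deletion. E1770A should itself increase recovery, and the deletion should then add little or reduce it.

For the figure, design surface substitutions that abolish binding by ITC but preserve folding by CD or NMR. In full-length talin, even these could be masked by other sites. I'd target the bundle or a short rod fragment to mitochondria and measure partner recruitment, comparing wild-type with the surface mutants. That avoids washing and tests your interface in cells. Report the deletion too, and don't claim this is the only site.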